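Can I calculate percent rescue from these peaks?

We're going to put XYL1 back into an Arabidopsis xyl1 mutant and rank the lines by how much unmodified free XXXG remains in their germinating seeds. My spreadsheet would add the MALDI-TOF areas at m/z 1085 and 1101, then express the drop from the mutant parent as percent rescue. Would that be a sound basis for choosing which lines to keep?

Best answer: Establish what is in 1101 before it enters the spreadsheet. Extracts of germinating xyl1 seeds, your baseline, contain oxidized XXXG. Routine MALDI-TOF cannot separate its sodium adduct from the potassium adduct of unmodified XXXG, so your score could be tracking a different compound from the one you name.

Make glycanase-free extracts adjusted to 70% ethanol. Separate them by size exclusion in 50 mM ammonium formate with 0.1% formic acid, and use high-resolution negative-mode MS to follow 1061.341 for unmodified XXXG and 1077.336 for oxidized XXXG. Confirm the latter by its 136 Da loss to 941, which replaces the normal 120 Da loss.

Normalize each area to sucrose, if stable. Then, for each form separately, calculate rescue as 100 × (mutant − line)/(mutant − wild type). Don't pool the areas, since the two may ionize very differently.

Expect 1061 to be barely detectable even in the parent, which makes it a poor basis for a percentage. Rank the lines on the fall in 1077, and call that the reduction in oxidized XXXG signal.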